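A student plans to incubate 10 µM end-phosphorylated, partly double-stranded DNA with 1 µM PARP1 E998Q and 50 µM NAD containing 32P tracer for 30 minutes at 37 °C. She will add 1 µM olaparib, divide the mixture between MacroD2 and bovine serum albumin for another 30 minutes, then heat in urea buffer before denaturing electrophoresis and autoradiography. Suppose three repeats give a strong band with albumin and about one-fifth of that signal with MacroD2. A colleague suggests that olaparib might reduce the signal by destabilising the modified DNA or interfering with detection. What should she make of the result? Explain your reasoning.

I start with the order of additions. Olaparib goes in before the mixture is divided, so both halves contain the same amount for the same time. Any destabilisation or effect on detection would apply to both, and the albumin band is still strong. To create a fivefold difference, olaparib would have to act only alongside MacroD2. It is a noncovalent inhibitor of the PARP nicotinamide pocket, with no evident chemistry for cleaving this adduct, and it cannot quench radioactive decay.

I do notice that 1 µM olaparib only matches the enzyme concentration, so inhibition could be incomplete. But most of the enzyme should be occupied, and residual labelling would continue in both halves, tending to mask removal rather than imitate it.

Since E998Q mainly transfers single ADP-ribose units and MacroD2 is a mono-ADP-ribosylhydrolase, I would read this as MacroD2 removing about 80% of the DNA-bound label in 30 minutes, relative to albumin. She can conclude that the modification is enzymatically reversible, and that her existing comparison already answers the colleague's objection.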